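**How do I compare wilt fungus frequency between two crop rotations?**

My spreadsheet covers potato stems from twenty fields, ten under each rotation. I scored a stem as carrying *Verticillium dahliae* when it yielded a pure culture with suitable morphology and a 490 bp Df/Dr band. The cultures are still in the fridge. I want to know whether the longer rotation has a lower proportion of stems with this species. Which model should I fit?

Confirm the names before modelling. Your positives may include *Gibellulopsis nigrescens*, a lookalike on potato that can give the same band, as can *V. isaacii* and some *V. longisporum*. Their presence could create or conceal a rotation effect.

Sequence ITS from each counted culture with ITS1/ITS4 and place it on a tree among authenticated *Verticillium* and *G. nigrescens* references. Count only cultures that fall with *V. dahliae* and lack the 310 bp *V. longisporum* band in a controlled A1f/A1r test. Then fit a binomial mixed model with rotation fixed and field random.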